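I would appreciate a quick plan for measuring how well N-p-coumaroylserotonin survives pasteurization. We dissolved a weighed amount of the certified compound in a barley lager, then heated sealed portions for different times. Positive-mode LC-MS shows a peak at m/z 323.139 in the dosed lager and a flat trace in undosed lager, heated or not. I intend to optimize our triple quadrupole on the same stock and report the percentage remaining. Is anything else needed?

Amides with an oxygen on opposite sides of the bond share a precursor mass but give different acyl ions. This matters for unidentified peaks, as in beer from Fusarium culmorum-infected malt, where apparent coumaroylserotonin can give cinnamoyl at 131.050 instead of 147.044, with the extra oxygen on the amine.

Your peak comes from certified material that you added, so proceed as planned. Tune 323.1 → 147.04 on the stock, calibrate in undosed lager, and integrate at the standard's retention time. Divide each heated concentration by the unheated concentration and multiply by 100.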